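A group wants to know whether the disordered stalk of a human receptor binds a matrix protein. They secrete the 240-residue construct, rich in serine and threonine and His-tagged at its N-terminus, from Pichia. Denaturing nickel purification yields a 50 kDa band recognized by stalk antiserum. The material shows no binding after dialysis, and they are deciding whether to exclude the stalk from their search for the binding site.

First, determine where each major band begins by Edman degradation, allowing for mixed starts. A negative assay says nothing about residues that were absent from the tube.

The need follows from how the sample arose. During secretion, yeast adds mannose to serines and threonines, while yapsins can cut after exposed lysines and arginines. Cutting speeds migration, but glycans can slow it by more. Nickel then recovers tagged pieces and sometimes tagless ones, probably through native histidines, although that explanation needs testing by mutation. The antiserum needs only one surviving epitope. A fragment can therefore pass all three checks.

For a construct of N residues and an observed start at residue s, it follows that:

Maximum polypeptide mass ≈ (N − s + 1) × 110 Da.

If this band began at residue 121, it would contain at most about 13 kDa of polypeptide, and at least half the stalk would be missing. Complete the assignment as follows.

1. Map basic residues, likely glycosylated regions and histidine clusters, counting even three alternating histidines. Look for cuts that separate the tag from the latter two.

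2. Compare tag and stalk blots, ideally with tags at opposite ends, and seek small pieces on stained gels.

3. Confirm identity by peptide mass spectrometry with a nonspecific cleavage search. Long or glycosylated peptides may go undetected.

4. Use periodic acid–Schiff staining and broad-specificity α-mannosidase, with an enzyme-only lane. Without N-glycosylation sites, staining and a downshift support O-mannosylation, but the digested band does not give length.

5. Purify again with protease inhibitors. An unchanged pattern suggests earlier cleavage. If you try a protease knockout, resequence, since another enzyme may cut nearby.

The assignment must explain the start, both blots, resin binding and the small pieces. Apply the binding result to the whole stalk only with evidence for both ends.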